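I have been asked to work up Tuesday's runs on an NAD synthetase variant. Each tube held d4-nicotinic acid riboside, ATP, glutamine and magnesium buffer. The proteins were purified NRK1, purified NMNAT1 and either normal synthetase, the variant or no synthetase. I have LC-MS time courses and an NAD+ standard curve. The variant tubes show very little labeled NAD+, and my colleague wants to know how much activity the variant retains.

It would be a mistake to rush into calling the weak signal an undercount, since that could credit a poor enzyme with product it never made. When would I actually distrust a ring label? I would worry in synthetase-deficient tissue, where BST1 can exchange the riboside's labeled base for endogenous nicotinamide and so build unlabeled NAD+.

That takes an exchange enzyme and a supply of nicotinamide. These tubes were assembled from purified components, and neither was added. The only way to NAD+ runs through the kinase, the adenylyltransferase and the synthetase, and all three preserve the ring. Labeled product is the right readout.

I will convert its peak areas to concentrations with the standard curve. I expect M+4, as nothing here cycles NAD+ through NADH. Then I will subtract the no-synthetase blank, fit the linear part of each time course, and make sure the upstream enzymes are not limiting. After normalizing to synthetase amount, I will report the variant's slope as a percentage of the normal enzyme's, with its uncertainty.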